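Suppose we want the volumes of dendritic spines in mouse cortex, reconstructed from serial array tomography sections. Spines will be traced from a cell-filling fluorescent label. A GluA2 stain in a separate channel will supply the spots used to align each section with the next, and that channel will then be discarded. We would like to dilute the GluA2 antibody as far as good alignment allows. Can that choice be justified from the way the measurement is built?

Let a volume contain N receptor-bearing synapses, of which a stain detects a proportion p. The observed count is S = pN. If the stain yields T puncta altogether, its synaptic fraction is F = S/T. When S and T shrink together, F stays put. Some validated glutamate receptor antibodies behave this way on dilution in mouse cortical arrays, which is why synapse counting requires a dilution that maintains S per volume.

Now write down the quantity wanted here. Spine volume is V = t × ΣA, where t is section thickness and A is the area traced from the cell fill in each section. Neither p nor S appears. GluA2 contributes only the transformations that let us follow a spine between sections.

A rigid transformation in a plane has three unknowns, two translations and a rotation. Each matched spot supplies two coordinates, so a modest number of clear, widely spread spots determines it with redundancy. Losing other spots leaves V unaffected as long as registration stays accurate.

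We therefore judge the stain by alignment error, as usual, and use the weakest dilution that still registers neighboring sections reliably.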